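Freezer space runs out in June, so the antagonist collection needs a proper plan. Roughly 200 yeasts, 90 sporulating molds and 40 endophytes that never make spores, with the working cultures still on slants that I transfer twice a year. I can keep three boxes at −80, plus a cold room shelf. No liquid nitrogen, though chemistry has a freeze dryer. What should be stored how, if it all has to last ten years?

Give the endophytes first claim on the freezer, since sterile mycelium rarely survives freeze drying, and freeze-dry the molds and yeasts. Three 100-place boxes will hold two vials per endophyte, one per yeast and 20 for your most valuable or poorly drying molds. With 81-place boxes, leave about 60 yeasts out once their dried stocks pass testing.

- For endophytes, freeze five to eight young agar plugs per vial in 10% glycerol, cooling at about 1 °C per minute. Back them up in the cold room as plugs in sterile water and slants under 1 cm of sterile mineral oil, checking these every two years.
- For yeasts, freeze dense, fresh suspensions in 15 to 20% glycerol, and scrape from them without thawing. Freeze-dry a backup set as time allows.
- For molds, suspend mature spores in sterile 10% skim milk with 5% trehalose, which also suits yeasts. Prepare five 0.2 mL ampoules each, freeze thoroughly, dry for about 24 hours, seal under vacuum and keep them dark in the cold room.

Ask chemistry now whether they accept live cultures and can seal ampoules or stopper vials under vacuum, because ten-year survival depends on excluding moisture and oxygen. If they can't, use silica gel: add about 0.5 mL of milk suspension to 4 g of sterile, chilled, non-indicating gel, dry for a week or two and seal tightly. It suits most small-spored molds and many yeasts.

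Start with a pilot of ten varied strains, and check everything for purity before preserving it. Retest your best antagonists too, as years of transfers can weaken activity. Keep each slant until you have revived that strain from its new stock after a month in storage, which means finishing the preservation by April.

After that, test a sample of each group at one, three, five and eight years, and remake any that are declining. Send duplicates of the irreplaceable strains to another lab or a public collection.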